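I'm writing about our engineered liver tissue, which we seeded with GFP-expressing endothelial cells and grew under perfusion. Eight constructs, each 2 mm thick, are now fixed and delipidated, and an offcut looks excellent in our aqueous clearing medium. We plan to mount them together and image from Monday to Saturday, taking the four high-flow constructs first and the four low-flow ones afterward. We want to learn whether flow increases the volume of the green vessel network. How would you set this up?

A quick comparison could credit high flow with extra vessels simply because those constructs went first. GFP fades while samples wait at room temperature, on top of any bleaching, and dimmer vessels yield smaller segmented volumes.

The main change is to keep EDTP (Quadrol) at 1% by weight around the samples all week. It brightens GFP and helps the signal last.

1. Combine 1 g EDTP with every 99 g of medium, then measure refractive index and pH. Stronger mixtures risk altering construct size.
2. Incubate at 25 °C in the dark, replacing the liquid daily until the constructs are clear.
3. Embed in 2% agarose prepared in that mixture, set it at 4 °C, and use the supplemented medium as your bath.
4. Alternate the flow groups and use minimal light, since some loss will remain.
5. On Saturday, repeat Monday's opening tile.

The benefit in engineered tissue is uncertain. Beforehand, run offcuts through the same schedule in supplemented, plain and pH-matched plain medium. Compare their dimensions and the fraction of background-subtracted signal remaining from an equilibrated baseline.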